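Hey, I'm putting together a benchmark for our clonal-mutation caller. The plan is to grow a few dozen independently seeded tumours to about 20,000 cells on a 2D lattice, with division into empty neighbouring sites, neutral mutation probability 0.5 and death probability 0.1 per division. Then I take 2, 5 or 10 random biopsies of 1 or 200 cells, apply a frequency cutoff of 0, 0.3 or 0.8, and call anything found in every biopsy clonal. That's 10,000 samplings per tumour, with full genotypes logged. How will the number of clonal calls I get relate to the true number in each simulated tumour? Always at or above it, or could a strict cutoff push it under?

Your caller responds to the fraction of cells carrying a mutation in each biopsy. A truly clonal mutation is in every living cell, so its fraction is 1 in any biopsy and it clears all three cutoffs. With exact genotypes and no mutation loss, nothing can hide it. Subclonal mutations can only add calls, when they pass in every biopsy.

The flat lattice affects how subclones cluster, and so how many false calls you get, but no geometry can remove a mutation that every cell carries. The definition of frequency would matter if you later simulated diploid allele fractions, since heterozygous clonal mutations would sit near 0.5 and fail at 0.8. Nothing in your present setup does that.

So your count will always be at or above the true number, taking truth as the mutations shared by all living cells at the end. More biopsies bring it down towards that number. A stricter cutoff does the same for 200-cell biopsies and has no effect on single cells. Expect the largest excess with two 200-cell biopsies and a zero cutoff, coded as frequency greater than zero. Any undercount points to a bug.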